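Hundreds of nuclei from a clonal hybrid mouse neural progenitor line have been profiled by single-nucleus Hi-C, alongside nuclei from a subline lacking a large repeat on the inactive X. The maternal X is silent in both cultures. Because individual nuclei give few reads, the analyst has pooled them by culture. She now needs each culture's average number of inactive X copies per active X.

Pooling nuclei adds up captured contacts, which reduces noise but preserves systematic differences in capture.

Suppose each active X supplies C read ends from contacts within itself and T from contacts with other chromosomes. Each inactive X supplies about T too, but (1 + e)C internally, plausibly because it folds differently. If the true copy ratio is r, total counts give:

r × [1 + eC/(C + T)].

Removing the repeat can increase e, so the bracket does not reliably cancel between subline and parent. Counting only contacts between chromosomes instead gives rT/T = r.

To apply this, deduplicate within nuclei, require mapping quality of at least 30 for both mates, and pool only trans pairs, rejecting those between the Xs. Determine each mate's allele separately. Divide the maternal/paternal ratio on X by that of the summed autosomes, after removing outliers. Compare its distance from 1 with the variation among those autosomes.

Equal T is an assumption with limited support, since chromosome position might alter it. Test it against allele ratios in DNA extracted from both cultures.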